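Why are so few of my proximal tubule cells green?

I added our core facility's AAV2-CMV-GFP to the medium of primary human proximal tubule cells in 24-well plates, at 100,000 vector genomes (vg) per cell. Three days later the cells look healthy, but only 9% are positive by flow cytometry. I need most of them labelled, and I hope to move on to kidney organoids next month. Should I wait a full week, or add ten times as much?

Switch the capsid to AAV6 first. On cultured human renal epithelium, you can expect it to label the great majority of cells by day three, at a dose where AAV2 reaches roughly a tenth and AAV9 fewer still. Waiting or adding more leaves you working with a poorly suited capsid.

That ranking has limited evidence behind it, so check it on your cells. Run AAV6 and AAV2 with the same cassette beside a no-vector well. Count a spare well, then add a volume in mL equal to cell count × 100,000 ÷ titre in vg/mL. After 72 hours, score live single cells by flow, setting the gate on the no-vector sample. Then titrate your real construct down to the lowest dose that covers enough cells, watching viability and injury markers.

Begin with AAV6 for the organoids too, keeping them whole and floating in separate low-adhesion wells. Their coverage may be lower than the monolayer's, so inspect the centres by confocal and stain with LTL and PODXL to check proximal tubules and podocytes.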